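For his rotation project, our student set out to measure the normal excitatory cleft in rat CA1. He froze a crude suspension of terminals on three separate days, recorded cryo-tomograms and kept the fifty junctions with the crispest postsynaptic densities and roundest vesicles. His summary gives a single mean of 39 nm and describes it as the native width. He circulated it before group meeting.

Selecting well-preserved junctions and averaging them is customary, but good appearance does not guarantee native spacing. Terminals bearing an open postsynaptic patch can look excellent with clefts some 30% above the intact 31 nm or so, whereas those with a sealed compartment remain near 32 nm. He should trace each postsynaptic membrane in three dimensions, list sealed, open and uncertain cases separately, and compare them within each day's material, because the effect is thinly documented and may vary with protocol. He can call the sealed value native once it matches intact synapses.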